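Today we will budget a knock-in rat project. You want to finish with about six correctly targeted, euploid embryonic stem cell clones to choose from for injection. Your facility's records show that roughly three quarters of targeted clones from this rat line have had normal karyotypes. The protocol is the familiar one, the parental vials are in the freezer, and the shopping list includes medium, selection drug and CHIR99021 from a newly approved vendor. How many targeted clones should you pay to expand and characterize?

Most of you divided six by three quarters and got eight. But that rate was earned with the previous vendor's inhibitor. A different CHIR99021, equally pure on paper, can push aneuploidy up twofold or more within three passages or so, and the plates will look fine. You could need around one and a half to three times as many clones.

So measure before you budget. Leave your working stock frozen. Split one karyotyped vial between the two products, keeping everything else equal, for at least three 48-hour passages. Then score about 55 G-banded metaphases apiece, blind. For euploid fractions p and counts n, put a margin of 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new] around the difference. Unless the newcomer meets your injection threshold and that interval excludes an unacceptable decline, buy the proven product.

Now divide six by the fresh euploid fraction for whichever product you will use. That gives six on average, assuming clones mirror the bulk culture, so add spares and karyotype each before injection. We have little evidence on how often vendors differ, which is why your budget needs your own measurement.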